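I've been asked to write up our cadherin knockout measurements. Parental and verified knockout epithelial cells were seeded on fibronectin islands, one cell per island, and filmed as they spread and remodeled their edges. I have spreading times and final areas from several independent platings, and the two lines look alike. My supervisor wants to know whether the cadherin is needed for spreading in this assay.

A normal adhesion knockout would make me cautious if cells were trading neighbors, since uniform loss can preserve the balance between competing junctions. That would call for mosaics scored by position. Here each cell sits alone, so there are no neighbors to differ from, and mixing genotypes would add nothing. I'll compare the lines directly, treating platings as replicates and reporting differences with confidence intervals. If those exclude a meaningful change, I'll write that isolated cells do not need this cadherin to spread on fibronectin.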